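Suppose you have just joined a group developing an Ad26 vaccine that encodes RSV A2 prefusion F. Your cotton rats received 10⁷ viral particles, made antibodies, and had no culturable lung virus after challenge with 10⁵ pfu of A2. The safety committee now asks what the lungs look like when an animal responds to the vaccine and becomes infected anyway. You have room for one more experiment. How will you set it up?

Challenge with 10⁵ pfu of RSV B Wash 18537, and also cut the vaccine to between 2×10⁵ and 6×10⁵ particles, favoring the bottom of that range. You might prefer ten times more A2, but almost any rat that seroconverts resists the matched strain, and the extra inoculum tends to inflame even control lungs. Why make both changes? Barely seropositive animals can still stop A2, while well-immunized animals stop B too. Breakthrough needs weak immunity facing a mismatched virus. This window rests on one vaccine, so pilot your lot, aiming for roughly three quarters seroconverting.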